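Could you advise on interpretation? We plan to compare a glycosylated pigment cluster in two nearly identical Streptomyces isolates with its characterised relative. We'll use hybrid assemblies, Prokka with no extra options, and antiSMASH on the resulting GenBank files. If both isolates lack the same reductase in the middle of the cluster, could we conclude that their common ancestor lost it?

That inference treats failure to pass a program's criteria as proof that something isn't there. Criteria modelled on ordinary examples consistently reject genuine exceptions. Prion testing offers a warning: analysts expect the protein to become smaller after digestion, but on steel it can persist at its original size, possibly shielded by the surface. Insisting on the change overlooks real contamination.

Your exception would be a reductase whose DNA also resembles an RNA gene. Nearly identical isolates would probably share that resemblance, so both could lose the gene on paper. Their agreement would then lead you to give a software decision an evolutionary history.

Specifically, Prokka's default is to remove any coding sequence overlapping a predicted RNA, even a poor tRNA on the reverse strand, and antiSMASH reproduces the gap. Start antiSMASH from the unannotated assemblies with `--genefinding-tool prodigal`, including the relative's DNA. Search with the relative's reductase using tblastn, and look between its usual neighbours. A complete, conserved frame beneath a tRNA call should be scored as present with an annotation conflict. Consider ancestral loss only if the DNA itself lacks the gene.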